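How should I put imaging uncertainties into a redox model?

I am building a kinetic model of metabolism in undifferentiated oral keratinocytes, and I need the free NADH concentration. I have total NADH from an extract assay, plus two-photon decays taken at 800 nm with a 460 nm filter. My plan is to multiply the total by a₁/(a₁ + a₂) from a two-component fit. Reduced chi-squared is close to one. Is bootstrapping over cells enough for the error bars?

Bootstrapping will miss a systematic error, which is that your a₂ probably includes keratin. These cells are full of it even before they differentiate. It emits through your filter with a lifetime near 1.5 ns, within the bound NADH range, so chi-squared gives no warning. If it supplied half of the slow amplitude, your free-to-bound ratio would be about half the true value, and your free concentration would be too low as well. The real share is unknown.

The biggest improvement is new data excited at 720–750 nm, because the contamination takes off at around 780 nm. Reanalysis is unlikely to help, as keratin overlaps mitochondrial pixels and an extra exponential will not dependably separate it. I would proceed like this.

1. Keep your filter, and record NADH, keratin and a mixture at several wavelengths between 725 and 810 nm to learn how your system responds.
2. Do likewise for your cells and for gingival fibroblasts, which lack keratin. A lifetime that heads toward 1.5 ns only in your cells is the warning sign. Fix the laser below where that begins.
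3. Fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂) with instrument response convolution. For comparing conditions, use distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), which reproduces better but is not keratin-free.
4. Run a keratin western for every condition you model, so that a change in expression does not become a fitted change in flux.
5. If you can transfect, knock down keratin 5 or 14 and include a non-targeting control. Expect τm to shorten somewhat even with short excitation.

Do not calibrate from the knockdown, which could also affect pH, viscosity and metabolism. There is no established correction. Instead, take R = (a₁/a₂)/(1 − k), where k is keratin's unknown share of a₂, use R/(1 + R) as the free fraction, and see which predictions survive a wide range of assumed k.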